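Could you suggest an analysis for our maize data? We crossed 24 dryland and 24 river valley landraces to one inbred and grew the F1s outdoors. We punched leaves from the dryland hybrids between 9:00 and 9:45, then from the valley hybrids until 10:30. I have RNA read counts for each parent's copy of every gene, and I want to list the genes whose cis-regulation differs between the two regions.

Report any differences as confounded, because region and collection time coincide. Two alleles can respond differently to light, warmth or the clock, so their ratio does not cancel conditions. Within 90 minutes, more genes can shift with order than differ between populations. With no overlap between your groups, adding a time covariate cannot reliably rescue the comparison.

Before claiming divergence, resample from adjacent dryland and valley pairs in randomised blocks, alternating regions and recording order. Fit each gene with precision weights: log2(landrace/inbred) = region + block + team + cubic order within team.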